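A pharmacologist would expect drug-stressed tumour spheroids to glow more with LysoTracker Deep Red, a dye associated with stress. According to my reading, the total falls. Arrested cells brighten slightly, but there is less living tissue to stain, and untreated spheroids win on size.

Bacterial surfactants offer a similar trap. The halo around a colony on oil-misted agar reflects travel as well as activity. A strain with a modest halo can yield the strongest extract, probably because its peptides dissolve poorly and stay put. Both readouts blend two quantities.

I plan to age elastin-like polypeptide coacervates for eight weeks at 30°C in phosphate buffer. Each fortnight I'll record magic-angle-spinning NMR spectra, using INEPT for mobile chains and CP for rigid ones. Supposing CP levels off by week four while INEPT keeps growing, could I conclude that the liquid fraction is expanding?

I would be reading a product as one of its factors, and so crediting that factor with changes in the other. Mobile chain number corresponds to living tissue, and signal per chain to cell brightness. Motion boosts the latter much as travel widens a halo, so I might report liquid that was never gained. Amount dominates in spheroids, but that cannot tell me what dominates here.

In ageing protein droplets, solid can form within hours, yet INEPT can strengthen and sharpen beyond the CP plateau, probably because the leftover liquid protein tumbles faster. Findings vary between labs, and for my coacervates this is only a suspicion.

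To test it, I'll add spectra from packing through day two, fit the signals separately and track linewidths. At each age I'll measure proton and carbon T2 and divide INEPT area by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays. A gain caused by motion should then disappear.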